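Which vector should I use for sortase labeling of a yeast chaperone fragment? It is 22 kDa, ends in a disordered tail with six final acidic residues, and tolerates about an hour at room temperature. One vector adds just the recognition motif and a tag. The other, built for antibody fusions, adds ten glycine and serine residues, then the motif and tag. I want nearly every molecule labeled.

Look at what each vector leaves touching the motif. A short target sequence is bound in the context of adjoining residues, and these can hold an enzyme back even where nothing is folded. Your first vector makes that context strongly acidic, so I suspect that much of your fragment would still be unlabeled when its hour ran out.

Take the second. An acidic run just before the motif can slow sortase despite a flexible tail, for reasons that remain unsettled. One intervening glycine can give over 90% conversion in four hours, too long for you, whereas ten glycine-serine residues can give completion within 30 minutes. Those timings assume heptamutant enzyme at room temperature and a 200-fold excess of triglycine, so run a pilot with your actual label at its intended concentration, and check intact mass at 30 and 60 minutes.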